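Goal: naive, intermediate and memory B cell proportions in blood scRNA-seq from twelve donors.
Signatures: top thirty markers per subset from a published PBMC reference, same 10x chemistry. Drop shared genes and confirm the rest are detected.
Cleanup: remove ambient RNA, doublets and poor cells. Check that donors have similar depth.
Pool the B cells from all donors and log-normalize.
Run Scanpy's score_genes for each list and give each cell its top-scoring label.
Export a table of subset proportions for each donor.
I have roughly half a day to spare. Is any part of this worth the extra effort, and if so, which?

The reference uses the same chemistry, the markers are confirmed as detected, and depth is checked across donors, so I see little to gain from more work on those technical differences. Ambient RNA and doublets are also handled. My attention goes to the step where three scores compete for each cell.

Those scores are meant to differ because of the cell's identity, but they also come from different gene lists. Scanpy's score_genes subtracts the mean of expression-matched control genes from the mean of the signature, which does not put separate signatures on a common scale. A naive list containing strong markers such as TCL1A and IGHD can swing much further than a memory list relying on sparsely detected genes such as CD27. The controls are also matched within this B cell pool, so each list gets its own baseline. A score of 0.3 need not carry the same evidence in all three columns.

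Intermediate cells look most exposed. They share features with both neighbours, and dropping shared genes may leave them a short, weak list that loses even in true intermediate cells. Every cell would still get a label, and the table could look plausible while being systematically skewed. Using the same rule for all twelve donors wouldn't rescue the proportions, and could compress real differences between them.

Standardizing each score is tempting, but its mean and spread depend on how common that subset is, which is the unknown. A classifier trained on labelled cells instead learns the boundaries between the subsets together, and the reference should already supply those cells.

The half day should go to replacing the top-score rule with label transfer from that reference. I would then inspect one dot plot of TCL1A, IGHD, IGHM, CD27 and TNFRSF13B by assigned label. If the three groups show the expected progression, export all three proportions. If intermediate and memory are indistinguishable, merge them and report naive versus non-naive for each donor.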